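Compression testing is meant to reveal the strength of a protein gel's network. However, legume suspensions thickened with calcium trap air, and heat enlarges the bubbles whereas pressure shrinks them. Heat-set gels can then seem to have weaker networks, when the softness probably comes from holes.

Eyeblink latency is meant to reveal how well a mouse times a learned response. A permissive detector also counts random twitches, which form a larger share of a poor learner's record, so weak learning resembles bad timing. Both methods let an unintended difference between groups into the measurement.

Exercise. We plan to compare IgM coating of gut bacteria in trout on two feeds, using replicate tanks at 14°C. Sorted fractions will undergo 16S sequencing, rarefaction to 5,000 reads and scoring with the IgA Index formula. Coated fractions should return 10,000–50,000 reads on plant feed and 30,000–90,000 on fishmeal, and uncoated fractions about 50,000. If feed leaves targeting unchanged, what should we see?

Solution. The treatments differ in a technical property, and a score sensitive to that property will report it as a treatment effect. The read ratio corresponds to the bubbles or twitches, and the index to hardness or latency. If shallow libraries lose rare variants, plant feed could appear to suppress their coating, although that mechanism and direction are unproven.

In human IgA work, raw depth imbalance can affect the index even after both fractions are rarefied alike. In trout it is a suspicion to be tested. Record log2(coated reads / uncoated reads) before rarefying, plot the index against it within each feed, and test it by PERMANOVA. Add it as a covariate to each taxon's model, allowing for tank and batch. A difference caused by depth should shrink on adjustment and among fish with similar ratios.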